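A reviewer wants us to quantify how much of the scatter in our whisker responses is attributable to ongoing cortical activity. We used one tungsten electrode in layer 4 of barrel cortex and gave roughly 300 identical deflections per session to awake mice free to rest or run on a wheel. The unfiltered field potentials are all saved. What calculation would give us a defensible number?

Give the reviewer held-out variance explained, using a state measure tuned to each session. The familiar ratio of 1–5 Hz to 1–50 Hz power could leave your answer about a third too low. It originated under anesthesia, whereas quiet and active wakefulness differ up to around 20 Hz.

Put 30% of trials aside. Represent each response's opening 25 ms, zeroed at onset, by two principal component weights. Predict these, for example by linear regression, from two features. One is mean voltage over −10 to 0 ms minus that over −1000 to −200 ms, taken from your unfiltered traces. The other is the share of 1–50 Hz power within a candidate band during the previous two seconds.

Sweep several lower boundaries beginning at 1 Hz, and upper boundaries from 5 Hz all the way to at least 40 Hz. Stopping around 10 Hz would usually exclude the winner. Let five-fold cross-validation on the training trials decide.

For the reserved trials, report 1 − (residual sum of squares/total sum of squares) for the chosen and familiar bands, naming both. Verify that the improvement surpasses two resampling standard errors and that shuffling destroys prediction.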